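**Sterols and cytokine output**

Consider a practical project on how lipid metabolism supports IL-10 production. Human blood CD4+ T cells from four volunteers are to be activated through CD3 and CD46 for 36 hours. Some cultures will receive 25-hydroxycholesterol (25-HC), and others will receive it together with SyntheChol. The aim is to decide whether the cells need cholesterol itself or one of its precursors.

IL-10 alone cannot decide this. In such cultures, added cholesterol restores both IL-10 and the SREBP-2 target transcripts repressed by 25-HC. With repression lifted, precursors remain candidates.

Compare vehicle, each sterol and the pair within every volunteer, measuring LDLR, HMGCS1, FDFT1 and DHCR7 by qPCR beside the cytokine. Normalise to 18S and then to vehicle. Expect the pair to show recovery, and record it as loss of the block. Then test the carrier alone against 25-HC, and compare cholesterol with 250 µM mevalonate for rescue from 5 µM atorvastatin.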